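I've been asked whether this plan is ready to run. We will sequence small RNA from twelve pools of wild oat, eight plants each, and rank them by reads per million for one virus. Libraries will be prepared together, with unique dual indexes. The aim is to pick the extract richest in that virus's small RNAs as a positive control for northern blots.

Most people would worry about reads being assigned to the wrong library, but the dual indexes deal with that.

What catches my eye is that the signal lies a step beyond infection, and such signals lose real cases whenever that step fails. Fungal cells can fuse normally yet be missed in colony counts, because a colony also needs growth. Likewise, a pool full of infected grasses can yield hardly any viral small RNA, perhaps because silencing is weak. That would spoil a prevalence estimate.

It may well happen among these twelve, but it can't change my choice. We want the small RNAs themselves, and an infected pool that lacks them would make a poor control. It belongs at the bottom of the list.

The plan is ready. I'll map the reads, rank the pools, and aliquot the best extract for blotting.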